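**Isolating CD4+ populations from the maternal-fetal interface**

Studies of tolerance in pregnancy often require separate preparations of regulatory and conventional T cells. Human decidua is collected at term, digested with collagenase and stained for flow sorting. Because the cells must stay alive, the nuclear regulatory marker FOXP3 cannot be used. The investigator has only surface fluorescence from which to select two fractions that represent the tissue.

Most decidual CD4+ T cells have an effector phenotype, and in this tissue both lineages can display CD127 and PD-1. Rejecting CD127-positive events therefore sacrifices real Tregs. Rejecting PD-1-high events strips the conventional fraction of FOXP3-negative cells that are more likely effectors than a distinct regulatory subset.

CD26 offers a better division because it stays low on Tregs. Display live CD4+ T cells on CD25 and CD26 axes, and enclose the CD25-high CD26-low population. Draw the conventional region over low and intermediate CD25, stopping short of the Treg boundary. Most of it should be CD26-positive. Apply no CD127 or PD-1 cutoff to either region, and reserve CD25/CD127 gating for blood.

This scheme has modest support and has not performed uniformly across laboratories. Test it on identically digested aliquots from several donors, fixed after surface staining and labelled for FOXP3 and Helios. If a gate holds N cells, of which D are double-positive, and the whole CD4+ population holds T double-positive cells, purity is D/N and recovery is D/T. Compare CD26 and CD127 gates on both measures, since even a pure gate can miss many Tregs.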